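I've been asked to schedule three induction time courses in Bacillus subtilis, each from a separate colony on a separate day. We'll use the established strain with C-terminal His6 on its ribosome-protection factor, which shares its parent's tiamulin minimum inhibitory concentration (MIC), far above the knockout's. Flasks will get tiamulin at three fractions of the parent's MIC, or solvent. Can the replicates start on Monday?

Pseudoreplication would be the standard objection, but separate colonies and days take care of it. I do notice that a tagged protein is inheriting doses from its native counterpart. An addition can interfere with binding in some circumstances only, and this one can cost eightfold in retapamulin resistance despite normal resistance to tiamulin. Borrowed doses could then halt growth in every replicate.

For that to catch me, I'd have to use a drug on which the strains differ. My only drug is tiamulin, where they match, so fractions of the parent's MIC are already fractions of the tagged strain's. I'll book Monday, Tuesday and Wednesday, with the doses as written.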